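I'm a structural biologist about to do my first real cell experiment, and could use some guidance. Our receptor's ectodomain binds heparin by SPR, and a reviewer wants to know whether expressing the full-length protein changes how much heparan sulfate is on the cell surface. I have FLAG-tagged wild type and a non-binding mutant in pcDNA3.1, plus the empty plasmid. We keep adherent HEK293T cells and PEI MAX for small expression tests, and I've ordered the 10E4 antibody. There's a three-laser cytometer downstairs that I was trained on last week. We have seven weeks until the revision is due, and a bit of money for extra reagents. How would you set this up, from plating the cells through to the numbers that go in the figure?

I'd use stable pools, because PEI complexes bind heparan sulfate (HS) and are internalised with it, which can distort staining for days. Matching PEI doses may not cancel this, since a protein that slows the loss would appear to raise HS. HEK293T cells already resist G418, so move your inserts into a puromycin vector. Transfect each construct and empty vector in six-well plates at 70% confluence (2 µg DNA, 6 µg PEI). From 48 hours, select in 1 to 2 µg/mL puromycin for two weeks.

Meanwhile, titrate 10E4 and try Lipofectamine transients at two and four days. These are your fallback once vector staining matches untransfected cells, which needs checking because lipids can also bind HS.

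Plate 300,000 cells per well two days before staining. Lift with 5 mM EDTA in PBS, since trypsin strips proteoglycans. Stain 200,000 cells in 100 µL PBS with 1% BSA for 30 minutes on ice, using 10E4 (start at 1:100) and rabbit anti-FLAG, assuming an extracellular tag. Wash, add anti-mouse IgM Alexa 647 and anti-rabbit Alexa 488 for 30 minutes, wash again and add DAPI. Include untransfected, unstained, single-colour, isotype and heparinase III controls.

Collect 10,000 live singlets, comparing wild type and mutant at matched FLAG intensity. Plot background-subtracted median 10E4 relative to vector for four independent experiments, with paired statistics on the log medians. A true increase should also exceed untransfected cells.

If wild type lowers staining, it may be masking the epitope, so check with antibody 3G10 after heparinase digestion.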